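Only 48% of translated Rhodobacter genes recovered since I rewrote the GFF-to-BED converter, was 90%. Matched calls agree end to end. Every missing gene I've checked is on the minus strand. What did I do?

Most likely you're mishandling minus-strand coordinates or losing the strand. Exact matches on the remaining genes argue against a general off-by-one error.

On both strands, BED start is GFF start minus one, and BED end is GFF end unchanged. Look for a minus-strand branch that swaps the coordinates or subtracts one from the other end. Also check that strand lands in column six, after name and score, and isn't defaulting to plus.

Run the old and new converters on the same GFF and diff one missing gene, or compare against BEDOPS gff2bed if the old code is gone. That will show whether the row is dropped, swapped, shifted or mislabelled. After fixing it, extract the CDSs with bedtools getfasta -s and check that they translate cleanly. Keep one gene from each strand as a regression test.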